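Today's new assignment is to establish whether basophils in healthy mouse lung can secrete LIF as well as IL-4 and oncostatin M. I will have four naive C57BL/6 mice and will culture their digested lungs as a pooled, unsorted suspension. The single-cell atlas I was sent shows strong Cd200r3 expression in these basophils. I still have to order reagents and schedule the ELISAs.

Most people would add anti-CD200R3 (Ba13) and wait overnight. Yet at 1 µg/mL it can leave lung digests silent for all three cytokines, despite the transcript. I will instead give one million cells per well anti-FcεRIα (MAR-1) at 1 µg/mL, which needs no priming. I will harvest at 3 hours, because background is lower then and the LIF rise disappears by 24 hours. IL-4 above isotype will show activation. Since findings vary among labs, I will test both antibodies side by side on my first plate.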